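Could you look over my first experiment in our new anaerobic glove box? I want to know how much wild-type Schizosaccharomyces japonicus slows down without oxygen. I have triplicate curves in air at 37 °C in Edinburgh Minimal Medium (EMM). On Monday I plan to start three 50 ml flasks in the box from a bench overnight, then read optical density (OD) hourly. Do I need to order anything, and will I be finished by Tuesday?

Allow several more days, because you should first confirm that EMM works in your box. The cells may hardly slow at all, since roughly aerobic rates are possible in EMM at 37 °C. However, not every laboratory gets anaerobic growth in it. Evidence on the failure is thin and its cause unknown, so your temperature does not settle the matter. You need not order sterols, as this yeast makes hopanoids instead.

1. Prepare EMM and yeast extract with supplements (YES), and grow a bench overnight in each at 30 °C.
2. In the box, subculture each into an oxygen-purged batch of the same medium and wait until exponential growth finishes. Your Monday flasks would have started out living on sterols and unsaturated fatty acids from the bench, and this passage thins those out.
3. Use these cells to start trial flasks at 37 °C, with aerobic flasks of both media for comparison. YES in the box serves as your positive control.
4. Take S. pombe through the same steps. A few initial divisions are normal, but ongoing growth suggests stray oxygen.
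5. Stay with EMM if it supports growth after the passage. If it works only in air while YES works in the box, the problem is specific to that medium in your setup.
6. In that event, repeat with a tested alternative. Use YES, or supplement amino-acid-free yeast nitrogen base with glucose (111 mM), potassium hydrogen phthalate (14.7 mM), disodium hydrogen phosphate (15.5 mM), adenine (93.75 mg/l), and uracil, histidine and leucine (75 mg/l each). Include everything even for wild type, and redo your aerobic curves in the new medium.
7. Note the lag and plateau before choosing sampling times. Plot ln(OD) against time, take the slope μ of the exponential stretch, and compare doubling times as ln(2)/μ. Confirm any small difference by counting cells, because their dimensions change without oxygen.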